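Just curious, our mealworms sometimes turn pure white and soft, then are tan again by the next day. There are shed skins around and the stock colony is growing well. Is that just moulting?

Yes, that's just moulting. The new cuticle starts out soft and white so the larva can expand, then hardens and tans over several hours to a day. Mealworms do this roughly 10 to 20 times before pupating, so white individuals and shed skins are what you'd expect in a growing colony. Fresh pupae and beetles start out pale too.

There's nothing you need to change. They bruise easily and can get nibbled while soft, so go gently with the sieve and keep some carrot available, since thirst encourages cannibalism. If the skins build up, skim them off or vacuum lightly rather than blowing them away, as the dust can cause allergies.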